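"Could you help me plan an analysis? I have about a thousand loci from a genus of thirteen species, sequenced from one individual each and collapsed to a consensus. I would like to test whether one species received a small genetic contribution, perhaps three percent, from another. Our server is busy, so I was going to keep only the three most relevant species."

Keep all thirteen, and save time by running random halves of the loci. With lone sequences, bpp's verdict on so small a contribution can depend on which species and which other gene-flow events you include. Start the full runs first. Add triplets, plus groups of about five covering lineages with major gene flow elsewhere. Fit the groups and the full set with and without that flow. Claim introgression only if the Bayes factor exceeds 100 throughout, and otherwise report any disagreement as unresolved. Evidence for this instability is limited, so these comparisons are your check.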